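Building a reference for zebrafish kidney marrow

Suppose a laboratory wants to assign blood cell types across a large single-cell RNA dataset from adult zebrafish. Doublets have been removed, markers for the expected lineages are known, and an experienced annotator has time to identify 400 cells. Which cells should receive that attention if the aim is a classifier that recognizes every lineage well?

A tempting approach is to label moderately uncertain cells, near the 75th percentile of prediction entropy, to stay clear of any surviving doublets. Its flaw is that it consistently yields a poorer classifier than random sampling. Selecting at the 25th percentile of maximum predicted probability fails in the same way. The band may miss rare types and difficult boundaries, but that explanation has not been tested.

Work from the extreme of uncertainty. First label 20 cells by rotating through the lineages, each time taking the remaining cell with the highest mean expression of that lineage's markers. Fit a random forest to them, using the first 20 principal components of centered, scaled log expression. For every unlabeled cell, calculate the entropy H = −Σ p log p across its predicted class probabilities. Annotate the 10 highest, omitting any independently confirmed as doublets or debris, and refit.

Together, this start and this selection rule consistently outperform random sampling on cleaned data with 100 to 500 reliable labels. Continue taking the 10 most uncertain cells until all 400 labels are used.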